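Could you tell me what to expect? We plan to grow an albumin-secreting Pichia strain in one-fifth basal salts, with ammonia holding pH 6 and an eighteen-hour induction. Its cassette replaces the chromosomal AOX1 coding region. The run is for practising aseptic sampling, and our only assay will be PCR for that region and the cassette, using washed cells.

You are asking a lean medium to support production, and cells short of one ingredient can seem less capable than they are. Fly cells overexpressing Hedgehog, for instance, secrete it poorly when the cholesterol needed for its maturation runs low.

In your medium, sudden proteolysis could remove all the albumin between daily checks, probably because nitrogen gives out. Anyone collecting protein should start with about 5 g/L ammonium chloride, despite the ammonia.

To mislead you, though, that loss must reach your readout, and digesting secreted protein doesn't change a chromosome. Run it as planned, and expect a cassette band and no band for the replaced region.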